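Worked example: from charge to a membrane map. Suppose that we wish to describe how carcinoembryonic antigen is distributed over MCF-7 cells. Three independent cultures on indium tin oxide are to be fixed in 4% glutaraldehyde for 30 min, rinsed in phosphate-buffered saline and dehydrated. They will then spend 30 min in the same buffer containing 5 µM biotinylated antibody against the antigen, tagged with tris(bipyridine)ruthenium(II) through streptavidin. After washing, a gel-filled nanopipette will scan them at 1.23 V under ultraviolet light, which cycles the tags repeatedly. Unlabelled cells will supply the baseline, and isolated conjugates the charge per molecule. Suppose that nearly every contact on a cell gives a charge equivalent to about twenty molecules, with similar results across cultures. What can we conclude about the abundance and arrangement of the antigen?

We can conclude that labelled antibody covers the cells fairly evenly, but we cannot yet assign that abundance or arrangement to the antigen. Glutaraldehyde leaves reactive aldehyde groups that a saline rinse does not remove. With no quenching or blocking step, these can bind antibody and streptavidin covalently, especially at 5 µM (roughly 0.75 mg/mL of antibody). Such attachment would survive washing and could give similar charges at nearly every contact in every culture. Unlabelled cells cannot reveal it, because they carry no ruthenium, and isolated conjugates only calibrate the count. We should quench with glycine or borohydride, block with albumin, and repeat alongside an identically tagged isotype control and antigen-negative cells.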